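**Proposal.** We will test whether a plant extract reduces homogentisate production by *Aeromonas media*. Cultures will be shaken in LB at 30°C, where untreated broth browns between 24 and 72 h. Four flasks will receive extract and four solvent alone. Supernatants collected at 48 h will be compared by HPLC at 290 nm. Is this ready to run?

**Review.** Not yet, because the comparison rests on one late observation. When a signal is continually removed, groups that once differed can converge. Antibiotic-treated fish-tank water can soon resemble control water in its bacteria, possibly because water exchange flushes out the difference.

Your signal is homogentisate, which is probably lost to oxidation and polymerization. Controls will have none detectable at 48 h, so a real inhibitor could look useless. An extract that merely delays production could even appear to increase it.

Sample at first visible browning. Untreated cultures peak then, near 24 h, and are very low 12 h either side. Bracket each group's onset at intervals of 12 h or less, continue sampling any flasks that stay pale, and compare the time courses.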